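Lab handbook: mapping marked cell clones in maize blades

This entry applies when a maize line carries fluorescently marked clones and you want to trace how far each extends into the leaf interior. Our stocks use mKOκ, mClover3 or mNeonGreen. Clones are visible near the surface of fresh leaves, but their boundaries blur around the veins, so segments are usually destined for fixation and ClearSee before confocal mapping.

1. Identify the protein, because one brief fixation for every stock could leave clones invisible after clearing.
2. Start mKOκ at 1.5 hours in 4% formaldehyde under cycled vacuum, which suffices in rice.
3. Scrape mClover3 leaves beforehand and extend this to three hours, because rice requires both measures.
4. View mNeonGreen live, since neither scraping nor overnight fixation adequately protects it in rice.
5. Compare shallow marked cells in living, fixed and cleared pieces at matching settings, because these conditions may not transfer to maize. Adjust the preparation if they fade.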